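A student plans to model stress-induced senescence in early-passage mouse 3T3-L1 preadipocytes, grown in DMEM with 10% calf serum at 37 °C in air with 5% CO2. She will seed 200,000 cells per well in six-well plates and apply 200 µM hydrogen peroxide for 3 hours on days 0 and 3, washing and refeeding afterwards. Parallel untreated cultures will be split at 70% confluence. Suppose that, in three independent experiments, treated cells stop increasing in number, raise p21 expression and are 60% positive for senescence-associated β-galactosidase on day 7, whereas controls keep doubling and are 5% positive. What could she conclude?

One thing to weigh is the oxygen in her incubator. Air exposes cells to much more oxygen than adipose tissue does, and primary mouse fibroblasts can senesce from that alone. However, 3T3-L1 is an immortalised line established and routinely grown in air. To explain her result, oxygen would have to arrest most cells within a week, yet controls in the same atmosphere keep doubling and are only 5% positive. It may influence the peroxide dose required, but it cannot account for the difference.

Crowding also deserves thought, because confluent 3T3-L1 cells stop dividing and can stain for β-galactosidase, and only the controls are being split. She starts at about 21,000 cells per cm², so the treated cells would need roughly one or two further doublings to fill the well. An effective peroxide dose arrests cells within hours, making that unlikely. Her counts and a look at the wells will show whether they stopped below confluence.

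Finally, p21 can rise during a temporary damage response. Here, though, the arrest persists four days after the last exposure and accompanies a twelvefold increase in the proportion of stained cells, which favours senescence.

She could reasonably conclude that repeated peroxide treatment induces a premature senescence phenotype in a large fraction of 3T3-L1 preadipocytes under standard culture conditions, with about 60% marker-positive on day 7. The model is sound as planned. If she wants to claim lasting arrest, she can replate the cells sparsely and confirm that EdU incorporation stays low.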